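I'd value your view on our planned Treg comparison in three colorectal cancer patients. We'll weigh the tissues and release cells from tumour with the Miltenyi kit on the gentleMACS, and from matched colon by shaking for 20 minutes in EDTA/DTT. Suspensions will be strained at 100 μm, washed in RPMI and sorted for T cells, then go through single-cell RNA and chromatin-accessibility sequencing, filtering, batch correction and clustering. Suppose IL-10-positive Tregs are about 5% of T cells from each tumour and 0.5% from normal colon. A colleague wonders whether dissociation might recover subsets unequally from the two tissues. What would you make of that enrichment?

The thing to trace is what each treatment releases. DTT loosens mucus, and EDTA chelates the calcium holding epithelial junctions together. Twenty minutes of shaking therefore frees epithelium and intraepithelial lymphocytes, which are mostly CD8 and some γδ T cells, with few Tregs. Neither reagent digests collagen, so the lamina propria, where most colonic Tregs live, including abundant IL-10 producers, stays in the fragments that your 100 μm strainer removes. The tumour gets enzymes and mechanical disruption, which release its stromal T cells too.

Could that produce a tenfold gap? As a rough illustration, if IL-10-positive Tregs were 5% of lamina propria T cells and that layer supplied only a tenth of your recovered T cells, you would see 0.5%. That is entirely plausible. Warm digestion could also alter IL10 transcription in the tumour alone, although I would expect that to matter less than the missing compartment.

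Your colleague is right, and I wouldn't read this as tumour enrichment. You would be comparing whole tumour with mainly colonic epithelium, and the bias would repeat in all three patients. Tissue weights and batch correction cannot restore discarded cells, and the true difference could be absent or reversed. Keep the colon fragments after stripping, wash out the EDTA and DTT, and digest them with the same kit and programme. Ideally, put both tissues through both steps and analyse all fractions, then check with FOXP3 staining and IL10 in situ hybridisation on intact sections.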